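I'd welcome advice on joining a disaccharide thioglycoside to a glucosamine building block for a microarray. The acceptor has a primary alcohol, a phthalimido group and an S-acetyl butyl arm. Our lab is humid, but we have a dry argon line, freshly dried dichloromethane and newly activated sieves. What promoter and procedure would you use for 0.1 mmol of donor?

Water is what most chemists would warn you about, but your drying arrangements cover it.

The subtler issue is that your two reactants have something in common. Whatever switches one on may damage the other, unless it has been used up before they meet. Thioglycoside promoters go for sulfur, so that butyl arm could cost you most of your product.

Thioester acceptors can couple very poorly when promoter is added to the mixed partners, probably because their sulfur is attacked too. On limited evidence, activating the donor separately brings the yield back to around 70%.

Dry your donor over sieves in 1 mL of dichloromethane and chill it to −78 °C. Add 0.30 mmol of AgOTf, wait five minutes, then add 0.10 mmol of p-TolSCl and no more. Allow about ten minutes, and check by TLC that no donor remains. Only at that point add 0.09 mmol of acceptor, slowly, and let the flask reach −20 °C over an hour.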